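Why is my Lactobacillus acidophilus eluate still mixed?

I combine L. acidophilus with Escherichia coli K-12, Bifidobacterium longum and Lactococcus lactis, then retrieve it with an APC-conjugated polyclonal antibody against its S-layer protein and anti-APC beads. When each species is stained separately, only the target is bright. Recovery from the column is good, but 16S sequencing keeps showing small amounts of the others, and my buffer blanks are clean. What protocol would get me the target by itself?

Most people would first add washes, a strainer or another column. None is likely to work if the other bacteria are stuck to your L. acidophilus. The antibody can choose the right cell every time and still bring along whatever that cell is holding. Surface proteins appear to make these contacts, and brief trypsin treatment after bead binding can undo them.

Start by incubating with your antibody at room temperature for 15 minutes, then wash, spinning for 5 minutes at 13,000 × g. Resuspend in 100 µL of PBS supplemented with 2 mM EDTA and 3% heat-inactivated fetal bovine serum. Mix in 10 µL of anti-APC beads and leave at 4 °C for 15 minutes. Wash in magnetic separation buffer and spin again. Take off every drop you can, or residual serum will inhibit the enzyme.

**Now resuspend in about 500 µL of 0.25% trypsin-EDTA and keep it at 37 °C for 15 minutes.** Although that sounds as if it would strip off the label, cells can remain both bright and magnetic.

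Pass the digest through a conditioned column on the magnet, collecting what runs through. Rinse three times with separation buffer, lift the column out and elute with 500 µL of buffer.

The evidence covers just one strain and one polyclonal antibody, and says nothing about rare targets. On your first attempt, therefore, omit trypsin from half of the labelled cells. Run both eluates and both flow-throughs on the cytometer, and look for surface fluorescence by microscopy. Draw gates from pure cultures, since a polyclonal can faintly stain up to roughly one in seven non-target cells. Success means fewer dark events in the eluate with about as much target as before. If you recover less, digest for less time. Keep your sequencing check and add plating, because cytometry reads a mixed clump as one positive.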